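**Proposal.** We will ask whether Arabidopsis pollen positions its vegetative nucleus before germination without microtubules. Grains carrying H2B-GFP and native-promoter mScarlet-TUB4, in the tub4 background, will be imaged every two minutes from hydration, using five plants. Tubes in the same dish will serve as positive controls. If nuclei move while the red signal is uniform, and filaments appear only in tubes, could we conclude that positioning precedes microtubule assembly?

**Review.** The claim concerns one developmental stage, while its control comes from another. A probe's performance can change as a cell develops, so the moment when it starts working can be mistaken for the moment when its target appears. Here the tubes vouch for the optics, but cannot show that a microtubule in a grain would be visible. You risk dating assembly too late and dismissing a cage that surrounds the very nucleus you are tracking.

Tagged tubulin, including mScarlet-TUB4 in its own mutant, can look uniform in grains where antibodies find arrays. Poor incorporation and a large soluble pool are both possible, though neither is established. Since laboratories' findings differ, stain your own hydrated grains with anti-β-tubulin.

For the movies, use the MAP4 microtubule-binding domain as LAT52::mCherry-MBD, which can label grains and tubes and pairs with H2B-GFP. Select a moderate, homozygous line with normal germination, growth and fertility, and match its arrays to stained wild-type pollen before timing assembly against nuclear movement.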